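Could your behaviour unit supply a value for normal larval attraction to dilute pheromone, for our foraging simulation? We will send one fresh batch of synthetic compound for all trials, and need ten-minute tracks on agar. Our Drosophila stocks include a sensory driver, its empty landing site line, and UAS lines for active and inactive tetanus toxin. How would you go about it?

Batch variation needn't trouble us, since you are sending only one. The consequential choice is who represents normal. Negative controls are tempting, but something stripped of its intended activity can still depress a response. Decayed nitric oxide donor, for instance, can nearly silence receptor responses in brain slices, probably because of what it decomposes into. If we borrowed your inactive-toxin cross and it suffered a comparable handicap, every simulated larva would be too weakly attracted.

Expressing inactive toxin can indeed leave behaviour midway, or elsewhere, between normal and silenced levels. We will therefore cross UAS-TNT to the empty landing site line and test these non-expressing offspring across a dilution series. You will receive mean preferences with confidence intervals, using plates as replicates. Please regard any inactive-toxin scores as possible underestimates, and keep them out of the fit.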